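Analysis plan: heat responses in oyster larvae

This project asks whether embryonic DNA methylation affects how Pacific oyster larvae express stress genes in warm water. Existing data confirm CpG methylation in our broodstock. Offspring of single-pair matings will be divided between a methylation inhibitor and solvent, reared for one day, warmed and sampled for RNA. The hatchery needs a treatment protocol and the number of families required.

**Compound selection.** We will not assume that a mammalian drug works. Depending on species, cytidine analogs can halt cleavage, deform embryos without demethylating them, or remove very little methylation. GSK-3484862 is effective and well tolerated in Nematostella, unlike the analogs, but we must establish its behavior in oysters. At least three families will therefore receive, in parallel, 5 µM GSK-3484862, zebularine (10, 25, 50 and 100 µM), a decitabine series and matched solvents.

**Decision rule.** Shallow enzymatic methyl sequencing, checked with conversion controls, will give methylated CpG calls over total CpG calls. We will report absolute and relative losses within families. We will adopt the lowest dose producing a repeatable decline with gastrulation and body plan preserved. A few percent will qualify.

**Sample size.** For 80% power, we will rear approximately 8(s/d)² + 2 families, taking d and s as the mean and standard deviation of the pilot's control-minus-treated differences.

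**Interpretation.** We will reconfirm the decline genome-wide, since scattered loss may produce no significant regions. Responses at loci unmethylated in controls will be flagged as possibly indirect or off-target. Causal claims will await genetic evidence.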